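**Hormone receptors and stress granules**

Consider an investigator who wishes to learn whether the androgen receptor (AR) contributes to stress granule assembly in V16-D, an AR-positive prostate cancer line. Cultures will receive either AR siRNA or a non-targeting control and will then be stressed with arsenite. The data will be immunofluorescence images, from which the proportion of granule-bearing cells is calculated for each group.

The comparison should be made over time under a mild combined stress. AR antagonists lower the assembly threshold in V16-D and LNCaP cells, so that enzalutamide and mild arsenite together induce granules where neither does alone. Under this stress, AR siRNA delays assembly in LNCaP. The gap fades by 75 minutes and disappears above about 100 µM arsenite, so a conventional high-dose assay or a single late sample misses it. The delay is not established in V16-D, where the experiment must test for it.

Pretreat both groups with enzalutamide for 24 hours, starting at 10 µM. Add 20 µM arsenite, a workable dose though not a proven optimum. Fix parallel wells at 30, 60 and 75 minutes, and stain for G3BP1 with YTHDF3. Include vehicle and each agent alone, and verify that control cells respond only to the combination. Reserve high-dose arsenite for showing that both groups can form granules.

Attribute a lag to AR only if an independent siRNA reproduces it and major granule protein levels are unchanged. A gap that closes is reported as delayed assembly, not as a requirement for AR.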